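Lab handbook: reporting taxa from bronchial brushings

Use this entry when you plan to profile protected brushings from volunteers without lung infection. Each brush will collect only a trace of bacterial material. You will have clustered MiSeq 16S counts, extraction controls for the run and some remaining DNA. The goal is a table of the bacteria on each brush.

With only a trace of template per brush, contaminants compete with the specimen. The minor ones appear sporadically, so subtracting control taxa leaves many false positives, even with several controls.

1. Split one blank extract into five PCRs. Expect most species to appear just once. Splitting after amplification hides this scatter.
2. Look for a dominant contaminant shared by all five, because your reference must be dependable. If there is none, go to step 7.
3. Remove clusters under 50 reads and list each extraction control's top five contaminants. In each brushing, call the abundance of the highest listed one C. This measures contamination within that very reaction.
4. Accept taxa above C, even if controls hold traces. Report those from 0.2 × C to C as likely, and only if no blank has them, since sporadic contaminants occasionally reach 0.8 × C. Omit everything lower, however clean the blanks.

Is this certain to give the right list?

No. It admits far fewer contaminants than subtraction, but loses some real taxa below about ten copies per PCR. Evidence on the amounts is limited. In a dilute mock community, expect a few percent of contaminants to pass, versus a third or more with subtraction, and about a sixth of true detections to vanish. It also cannot resolve a real organism that is itself a dominant contaminant, and low-load replicates may still disagree.

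5. Calibrate the 0.2, which is not established across kits or for diverse low-biomass communities. Divide each blank taxon's abundance by that of its replicate's top contaminant, and cut where sporadic taxa start multiplying steeply.
6. Test the cutoff on a diluted, staggered mock community, whose membership you know. Recheck with each reagent lot, because contaminants can change.
7. If blanks share no dominant contaminant, or a brushing contains no listed one, measure load by qPCR. Irreproducible taxa dominate respiratory samples below roughly 1,000–10,000 copies per sample. Accept taxa outright only at substantial loads. Otherwise, run replicate PCRs and enter only reproducible taxa that controls do not explain.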